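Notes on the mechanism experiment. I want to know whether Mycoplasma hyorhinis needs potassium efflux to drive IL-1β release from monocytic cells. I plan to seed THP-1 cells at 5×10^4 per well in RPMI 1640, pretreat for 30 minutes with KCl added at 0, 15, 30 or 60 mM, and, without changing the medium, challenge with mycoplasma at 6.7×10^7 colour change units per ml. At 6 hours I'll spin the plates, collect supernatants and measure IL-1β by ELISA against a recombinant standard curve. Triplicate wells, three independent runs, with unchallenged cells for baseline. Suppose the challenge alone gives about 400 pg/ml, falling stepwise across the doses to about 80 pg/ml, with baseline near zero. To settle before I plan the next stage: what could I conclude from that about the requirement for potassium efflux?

To reach your ELISA, IL-1β has to be made as a precursor, cleaved, released and left in the supernatant, so it is worth asking where KCl could take away four fifths of it.

The first possibility is that damaged cells simply make less. Toxicity would have to disable most of the responding cells within six hours, and THP-1 cells generally tolerate these potassium concentrations for that long. Damage would also tend to spill precursor, which many ELISAs partly detect. It is an unlikely explanation for the whole fall.

The second is osmotic. Your cells are unprimed, so they must make their precursor while sitting in the added salt, and 60 mM KCl adds roughly 110 mOsm to a medium of about 280. That could alter synthesis or release without killing anything, and may account for some of the top-dose effect. However, 15 and 30 mM add only about 10 and 20 percent, while raising external potassium roughly fourfold and sevenfold from about 5 mM. Inhibition that is already developing at those doses fits a weakened potassium gradient much better than osmotic stress.

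Further downstream, uncleaved or unreleased cytokine stays in the pellet you discard, so a block of cleavage and a block of export look alike. Once it is released, this much salt should neither precipitate it nor appreciably disturb antibody binding.

You could reasonably conclude that most of the IL-1β release is sensitive to external potassium and probably depends on efflux. The remaining 80 pg/ml doesn't establish an independent route, since 60 mM may not block efflux completely, and the result doesn't identify NLRP3 or the affected step. I would proceed on that basis, including equimolar NaCl and a precursor blot of the pellets in the next stage before making the stronger claim that efflux is required for processing itself.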